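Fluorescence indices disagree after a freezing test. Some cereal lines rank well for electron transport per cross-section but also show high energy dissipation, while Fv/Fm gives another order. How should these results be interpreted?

These results need not conflict, because the indices describe different things and share the same few fluorescence readings. Fv/Fm estimates maximum PSII efficiency, while fluxes per cross-section multiply a yield by an absorption proxy, either Fo or Fm. A line with a larger signal can therefore score high for both transport and dissipation.

First check which version your software reports:

- With CSo, both fluxes scale with Fo. Injury can raise Fo, making a damaged leaf look deceptively good for transport.
- With CSm, ETo/CSm reduces to Fm minus the J-step fluorescence, and DIo/CSm is simply Fo. High dissipation here is not evidence of protective quenching.
- Values per reaction center often rise as centers are inactivated, so high ETo/RC can also accompany injury.

Then compare raw Fo, Fm and curves with each line's unfrozen controls. If both fluxes are already high in controls, suspect leaf thickness or chlorophyll content. If Fo rises and Fm falls after freezing, that indicates damage. Check that leaves filled the clip aperture and that instrument settings were constant.

For winter wheat or triticale, also correlate line means within each species and date. Transport (ETo/CSo), trapping (TRo/CSo) and reaction center density (RC/CSo and RC/CSm) should all correlate negatively with DIo/CSo. Positive or mixed signs suggest too little field acclimation, though this is only a rule of thumb. In that case, resample undamaged leaves in late winter, after weeks of natural frost, when rankings tend to track survival better.

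If the run passes, I would rank on those four indices, using Fv/Fm as a cross-check, since it can miss early injury. In oats or barley, Fv/Fm may suffice. Let agreement with regrowth or field survival decide the final index, and retest discordant lines before discarding them.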